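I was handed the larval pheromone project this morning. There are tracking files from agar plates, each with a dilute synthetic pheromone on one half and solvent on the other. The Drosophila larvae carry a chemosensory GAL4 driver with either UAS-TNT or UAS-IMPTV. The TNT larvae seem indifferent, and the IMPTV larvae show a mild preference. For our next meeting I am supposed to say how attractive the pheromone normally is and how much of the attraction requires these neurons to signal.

If I wrote "normally only mildly attractive," I could be blaming the pheromone for a defect in the larvae. IMPTV expression can itself lower attraction partway toward the silenced level, and dilute pheromone is just where I should worry. There is no correction factor to apply. For now, my slide will say "attraction in IMPTV-expressing larvae; normal attraction is unmeasured and may be higher."

What I need most is a cross of UAS-TNT to the driver's empty landing site. I will confirm the dose in those larvae, then run them beside fresh IMPTV, TNT and driver-only larvae in matched backgrounds. Each plate gives me one score: (pheromone time − solvent time)/total time.

The empty-site mean, B, will be my normal attraction. With I for IMPTV and T for TNT, I want Tukey intervals for the total loss (B − T), the loss without cleavage (B − I) and the extra loss from silencing (I − T, assuming comparable expression).

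If I comes out low, I will test UAS-IMPTV without the driver, since a deficit there would implicate the insertion, leak or background.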